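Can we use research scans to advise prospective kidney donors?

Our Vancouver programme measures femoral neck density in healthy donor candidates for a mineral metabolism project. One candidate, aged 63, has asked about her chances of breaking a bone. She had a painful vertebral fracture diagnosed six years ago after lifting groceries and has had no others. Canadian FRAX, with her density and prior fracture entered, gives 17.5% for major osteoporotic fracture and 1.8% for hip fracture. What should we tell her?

Best answer: Her ten-year major fracture risk is about 23%, from 17.5 × 1.3, which puts her above the usual 20% threshold and merits a treatment discussion. Her hip estimate stays at 1.8%.

The prior fracture box treats all sites and counts alike. It misses some of the lasting risk after a clinical vertebral fracture, even with density included.

For other candidates aged 40 or over, count clinically diagnosed low-trauma fractures, apart from skull, neck, hand, ankle and foot breaks, and run FRAX as you did. One vertebral fracture is handled like hers. Two or more fractures of any qualifying kind mean multiplying major fracture risk by 1.3, just once, and hip risk by 1.7. Any other single fracture, hip included, needs nothing. Consult thresholds afterwards.

This applies to Canadian FRAX with bone density when every fracture predates the scan by over two years. The factors have not been confirmed outside the referral population they came from, so chart both figures and tell her the estimate is approximate.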